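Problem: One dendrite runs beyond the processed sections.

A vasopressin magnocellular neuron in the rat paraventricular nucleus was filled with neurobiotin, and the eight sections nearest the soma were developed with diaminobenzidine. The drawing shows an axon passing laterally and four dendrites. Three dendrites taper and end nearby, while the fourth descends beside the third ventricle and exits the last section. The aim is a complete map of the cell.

Likely cause: The fourth process may be axon-like. Such cells can issue several, occasionally from a single point, and stopping at the first can miss half or more of the origins.

Remedy: Remove the labels from the drawing. Reinspect the soma and proximal dendrites at 100×, photograph each origin through focus, and name processes only after seeing their entire course. Long travel at constant diameter, extensive branching into thin beaded strands, or vesicular glutamate transporter 2 staining supports an axon-like identity. Beading by itself does not.

Complete any fluorescence imaging, develop alternate sections outward until label ends, and then fill in the series. Follow this fiber toward the suprachiasmatic nucleus, and also check the preoptic area, amygdala and lateral habenula. Label can drop out at myelinated tracts and return farther on, so search past them and draw such gaps as inferred connections.

Give separate minimum counts for independent origins, collaterals of main axons and ambiguous short beaded processes.

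Caution: This pattern is known from few cells, mainly by light microscopy. Retain the term "axon-like," since initial segments remain unconfirmed.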